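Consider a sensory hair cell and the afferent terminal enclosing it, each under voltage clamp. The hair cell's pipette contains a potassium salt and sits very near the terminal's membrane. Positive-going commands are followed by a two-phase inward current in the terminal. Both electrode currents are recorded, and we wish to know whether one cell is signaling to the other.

A quick conclusion could credit the synapse with the pipette's work. With the seal intact, current crosses a membrane, so it includes capacitive and voltage-gated terms. Without it, essentially I = V/R remains, and depolarization ejects K+ onto the terminal, mimicking transmission. Therefore, accept only sweeps whose unsubtracted presynaptic current retains both membrane terms.

A resistor also switches on and off alike, leaving the terminal to shape the slow response. Hence symmetric postsynaptic jumps indicate artifact, as does a time constant within about 10% of that measured by stepping the terminal +10 mV.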